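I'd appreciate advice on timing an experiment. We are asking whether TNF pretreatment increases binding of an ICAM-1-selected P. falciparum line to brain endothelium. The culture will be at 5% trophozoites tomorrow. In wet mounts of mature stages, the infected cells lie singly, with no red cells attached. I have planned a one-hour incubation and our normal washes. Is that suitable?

Yes, keep the one-hour assay. It can miss binding in rosetting lines, whose attached red cells probably shield the infected cell. Those lines may need overnight coculture from unpurified rings and a gravity wash, although experience is mixed and that approach needs checking locally. Your mature cells lie singly, so their surface is already exposed. Add trophozoites to treated and untreated monolayers, wash identically, then fix, stain and compare bound cells per mm². Include known binding and nonbinding lines to confirm that the assay works in your hands.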